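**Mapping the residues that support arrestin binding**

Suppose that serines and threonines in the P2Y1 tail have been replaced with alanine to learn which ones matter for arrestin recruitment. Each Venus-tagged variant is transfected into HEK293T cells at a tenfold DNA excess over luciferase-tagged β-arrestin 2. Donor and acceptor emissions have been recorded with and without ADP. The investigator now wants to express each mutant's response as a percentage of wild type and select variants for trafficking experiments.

Those percentages require a sound wild-type response. Because P2Y1 is active without ligand, excess receptor can occupy arrestin in advance and shrink the ADP response to nothing. A mutant that merely expresses poorly could then appear to recruit better. Establish the receptor dose before comparing variants.

1. Fix arrestin DNA at a low amount giving dependable luminescence. For six-well plates, try 100 ng with 1, 3, 10, 30, 100, 300 and 1,000 ng receptor DNA, equalising totals with empty vector. These are screening amounts, not established optima. Reaching well below 1:1 matters most, since a short series may never leave the plateau.

2. Treat separate wells at each dose with vehicle, 10 µM ADP or 1–10 µM of the inverse agonist MRS2500. Read after 15 minutes alongside donor-only cells.

3. Divide acceptor emission by donor emission. Subtract the donor-only ratio from the vehicle ratio for net basal BRET, and the vehicle ratio from the ligand ratio for ΔBRET.

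4. Consider the three treatments together. A raised baseline that MRS2500 lowers and ADP barely changes indicates excessive receptor. Select the dose with the largest reproducible positive ADP ΔBRET, probably near the bottom. Reserve high doses for inverse agonist curves.

5. Confirm that donor output is steady and basal BRET declines with receptor dose. Plotted against the acceptor-to-donor expression ratio, specific association saturates, whereas a free acceptor control is weak and linear.

6. Repeat the baseline with 0.2 U/mL apyrase to test for released nucleotides. Expect P2Y1 recruitment to persist. Apyrase neither replaces dilution nor fully excludes local release.

The evidence for this behaviour comes from tagged P2Y1 in one cell line, so titrate each mutant too. Then compare variants at matched expression within the responsive range, reporting basal BRET beside each percentage. A flat response with no raised baseline requires a different explanation.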